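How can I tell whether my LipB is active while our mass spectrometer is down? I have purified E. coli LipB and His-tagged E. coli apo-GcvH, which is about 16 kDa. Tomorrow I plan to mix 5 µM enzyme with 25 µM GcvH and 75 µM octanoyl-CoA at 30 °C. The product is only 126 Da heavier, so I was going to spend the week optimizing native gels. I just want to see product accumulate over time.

Best answer: Try an ordinary 12% SDS gel first, and look for a new band underneath apo-GcvH. That lower band is your octanoylated product.

Going by mass, you would expect an upward shift too tiny to see. However, GcvH is small and acidic, and such proteins bind SDS poorly and often disregard the ladder. Nobody has established exactly why the acyl group speeds it up. At 12% acrylamide, expect a clearer pair with SDS than under native conditions, although a denser native gel might also work.

Pull aliquots at 0, 5, 10, 20, 30 and 120 minutes, straight into SDS loading buffer to 1× final, and keep them at −20 °C. Before using them all, mix some apo protein with the last sample and find a load and run length that give two bands. Then run the series beside apo and no-enzyme lanes. With active LipB, the lower band grows as the upper one fades.

For a rough conversion, take lower / (upper + lower), leaving out the LipB band. Treat that as qualitative until you calibrate with known mixtures, and confirm the mass when the instrument is back.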